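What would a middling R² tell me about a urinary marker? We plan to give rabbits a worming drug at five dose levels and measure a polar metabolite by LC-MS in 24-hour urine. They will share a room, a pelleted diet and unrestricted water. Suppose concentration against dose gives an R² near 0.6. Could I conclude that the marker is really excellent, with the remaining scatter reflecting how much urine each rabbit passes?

**Best answer:** You would be assigning all the unexplained variation to one source, and one that your design already limits. A fit statistic doesn't say where scatter comes from. When a source is small, adjusting for it recovers little, and errors in the adjustment can leave you worse off.

Common housing and a whole day's collection probably smooth out much of the dilution. They leave differences in absorption, metabolism and assay recovery, which no volume measurement can repair. Your reading could therefore oversell the marker.

The limited evidence comes from uniformly housed rats. There, multiplying by volume can worsen the fit for most of a mixed panel, and polar metabolites that improve gain only a few hundredths in R². Rabbits may differ, but you cannot assume that dilution dominates.

To find out, record volumes and see whether they shift with dose. Centre log concentration and log volume on their dose-group means, then regress the former on the latter. Pure dilution gives −1, independence from flow gives zero, and conversion tightens the log-scale scatter only below −0.5. Look also for flattening between your highest doses. Report concentration unless a bootstrap within dose groups shows that amount fits convincingly better.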